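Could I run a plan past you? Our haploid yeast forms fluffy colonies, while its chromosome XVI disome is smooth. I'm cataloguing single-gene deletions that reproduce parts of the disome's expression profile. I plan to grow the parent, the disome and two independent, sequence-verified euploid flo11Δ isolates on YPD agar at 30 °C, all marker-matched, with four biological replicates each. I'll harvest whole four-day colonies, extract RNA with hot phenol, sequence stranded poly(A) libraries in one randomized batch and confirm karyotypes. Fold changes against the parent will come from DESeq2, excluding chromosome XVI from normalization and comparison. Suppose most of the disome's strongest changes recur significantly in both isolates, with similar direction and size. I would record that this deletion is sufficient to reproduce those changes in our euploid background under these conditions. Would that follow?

RNA from a whole colony reflects both regulation within cells and the mixture of cell states present. Fluffy and smooth colonies differ in access to oxygen and nutrients, so losing Flo11 could reproduce much of the disome's profile simply by flattening the colony. You could therefore see a match even if the extra chromosome acted through an entirely different route.

That would undermine a claim that the disome works through FLO11, or that Flo11 directly regulates the affected genes. Your statement makes neither claim. If deleting the gene changes architecture, and architecture changes expression, the deletion has still been sufficient to produce those changes under these conditions. Switching to liquid culture or adding an unrelated smooth mutant would answer a different question.

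A false match could arise if the deletion strains had gained chromosome XVI, but you are confirming karyotypes. Two independent, verified isolates make a stray mutation unlikely, and marker matching removes a shared selection cassette or auxotrophy as the explanation. Excluding chromosome XVI keeps its direct dosage effect out of both normalization and comparison, while one randomized batch guards against a shared processing signature.

Both contrasts use the same parent, so noise in its estimate can create some correlation between fold changes. That is a concern for weak effects, but it is unlikely to make most of the strongest changes recur significantly at similar size with four replicates. Loss of the FLO11 transcript itself is guaranteed by the deletion, yet one gene cannot satisfy your criterion. If the deletion had no wider effect, the remaining genes would stay near parental levels, so your test can fail.

Yes, I am confident the conclusion would follow, and I would go ahead as planned. The risk of a misleading catalogue entry is low, because your wording covers only the changes that recur, among the genes compared, in this background and under these growth conditions.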